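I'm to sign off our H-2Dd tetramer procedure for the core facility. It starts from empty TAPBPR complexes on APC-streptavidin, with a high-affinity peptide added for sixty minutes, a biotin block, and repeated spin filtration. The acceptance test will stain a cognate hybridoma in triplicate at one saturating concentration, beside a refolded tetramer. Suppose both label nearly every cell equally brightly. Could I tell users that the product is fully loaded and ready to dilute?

The procedure relies on one molecule pushing another out, yet the test never asks whether the first occupant has left. Such swaps can be slow when the outgoing partner deforms the binding site. Filtration only clears the fraction already freed, and an assay run at its ceiling can look perfect with a partly finished reagent.

Our outgoing partner is TAPBPR, which holds the groove wide and weakens peptide binding by about two orders of magnitude. At saturation there could be enough loaded MHC to light up the hybridoma anyway. Equal brightness would tell me that some reagent works, and I'd be wrong to certify it as complete. Users who diluted it would get weak staining and might blame their cells.

With H-2Dd, sixty minutes leaves TAPBPR on the tetramers no matter how much I wash, and the EC50 is something like 2.5-fold worse. I'll rewrite the loading step as tenfold peptide over monomer, overnight at 4 °C. I'll also replace the single concentration with a titration, allowing that even a good batch may trail refolded material two- to threefold. Release of a batch will depend on SDS-PAGE of the washed product: the 45–50 kDa TAPBPR band must be visible in the no-peptide control and absent from ours.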